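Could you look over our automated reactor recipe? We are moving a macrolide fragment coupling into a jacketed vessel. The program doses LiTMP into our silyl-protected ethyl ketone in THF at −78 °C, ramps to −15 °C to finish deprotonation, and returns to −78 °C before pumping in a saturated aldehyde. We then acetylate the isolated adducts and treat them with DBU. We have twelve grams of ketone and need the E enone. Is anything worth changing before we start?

Change the −15 °C ramp. Complex ethyl ketones enolized above −30 °C can end up as roughly 3:1 E/Z enone, and automation offers no protection. Although the elimination looks as though it should deliver the stable E isomer from every adduct, neither recooling nor extra DBU is a dependable remedy. Warming may alter which diastereomers form, though that explanation is unproven.

Control the program from the internal probe, since the jacket reading can hide a dosing exotherm. Feed 2 equivalents of LiTMP slowly into 0.05 M ketone at −78 °C and wait 30 minutes. Ramp to −50 °C without overshoot and hold for 20 minutes, which should suffice for full conversion. Return to −78 °C, dose 1.5 equivalents of aldehyde, and quench with bicarbonate after 2 hours. Pool the purified adducts and continue as planned.

The temperature boundary is only roughly known, so try a small portion before committing twelve grams. Take it all the way through DBU and integrate the crude β-vinyl signals, expecting E downfield near δ 6.6. Good aldol conversion alone does not validate the program.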